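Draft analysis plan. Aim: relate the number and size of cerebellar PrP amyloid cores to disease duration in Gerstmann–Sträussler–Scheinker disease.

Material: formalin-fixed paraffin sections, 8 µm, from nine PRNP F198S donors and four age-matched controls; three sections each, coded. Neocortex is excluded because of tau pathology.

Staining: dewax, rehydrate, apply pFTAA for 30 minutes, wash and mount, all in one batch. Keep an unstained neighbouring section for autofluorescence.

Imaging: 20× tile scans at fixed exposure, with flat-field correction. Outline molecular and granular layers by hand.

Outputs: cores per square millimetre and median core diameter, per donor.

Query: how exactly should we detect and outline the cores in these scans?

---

My first instinct is to threshold bright objects and measure them, but that requires a bright pFTAA object to coincide with an amyloid core. Tau is a small concern in cerebellar cortex, the unstained neighbour reveals lipofuscin, and one batch with flat-field correction limits technical variation. Sectioning biases diameters and favours counting large cores, which is tolerable if I report them as section profiles.

What has not been shown is that pFTAA fills the cores in F198S tissue. Its binding and brightness depend on fibril conformation and packing, and it can also label less compact deposits. These plaques are often multicentric, with dense cores amid looser PrP. After a short stain on fixed tissue, a dense centre could remain dim while its rim or surroundings shine. Thresholding would then split one core into bright fragments or merge several into one plaque. Both outputs would be wrong, possibly in a way that tracks plaque maturity and hence duration. Neither plaque-free controls nor unstained sections would reveal this.

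I cannot say that dim centres will occur, but the mismatch is plausible enough that I would not let brightness define a core. Automatic hole filling would not rescue broken rims or fused clusters.

My one precaution would be to image spare pFTAA sections from short and long duration donors, then restain them with Congo red and register the same plaques, establishing which boundary matches the compact amyloid. In the coded scans, I would use a fixed, permissive threshold only to propose candidates, inspect each layer for missed ones, and outline every core by hand at that validated boundary, including any dark centre and excluding the loose halo. Each distinct core in a multicentric plaque counts once. I would then calculate counts per layer area and the median equivalent circle diameter from the filled outlines.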